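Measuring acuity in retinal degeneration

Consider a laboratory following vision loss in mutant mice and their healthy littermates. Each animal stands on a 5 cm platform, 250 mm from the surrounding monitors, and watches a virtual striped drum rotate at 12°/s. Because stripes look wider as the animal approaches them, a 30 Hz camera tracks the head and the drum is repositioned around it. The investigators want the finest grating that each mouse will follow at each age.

The drum should be repositioned more slowly than the equipment allows. Moving it widens the stripes on one side, and rapid widening can alarm a mouse as a looming object does. The animal jerks, the drum follows, and the animal reacts again. Such oscillation interrupts stripe following and could be mistaken for poor vision.

Set the center to the mean of the latest 20 head positions, filling the buffer initially with the first valid position. Neither stripe rotation nor the head angles used for scoring should pass through this average. Avoid dead zones and speed-adaptive filters, since both let sudden large movements through.

Next, tune on live mice, because recordings cannot be startled. Inspect head and center logs for abrupt movements that follow one shift and cause another. Extend the window gradually until these bouts vanish, and hold it constant across genotypes and ages. This tuning matters more than the starting value, which rests on informal observation.

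The price is small. A 10 mm offset at 250 mm alters spatial frequency by up to about 4%, and only until the mouse settles.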